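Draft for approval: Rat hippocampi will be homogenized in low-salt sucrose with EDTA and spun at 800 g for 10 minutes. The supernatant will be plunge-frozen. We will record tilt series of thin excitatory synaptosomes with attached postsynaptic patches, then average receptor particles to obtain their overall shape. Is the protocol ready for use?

Comments: This relies on a piece of a junction, and the halves of such pieces can drift apart while remaining tethered. Open-patch clefts can be roughly 40 nm wide against an intact 31 nm, despite normal-looking densities. Anyone seeking native spacing should therefore measure sealed terminals, near 32 nm, separately.

That error enters through distances between the two membranes, and this protocol uses none. Receptor averaging is a job that synaptosomes suit well, being thinner and less crowded than intact synapses. Proceed as written.

1. Prepare and freeze the supernatant.
2. Image thin synaptosomes with clear postsynaptic patches.
3. Pick, align and average the receptors.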